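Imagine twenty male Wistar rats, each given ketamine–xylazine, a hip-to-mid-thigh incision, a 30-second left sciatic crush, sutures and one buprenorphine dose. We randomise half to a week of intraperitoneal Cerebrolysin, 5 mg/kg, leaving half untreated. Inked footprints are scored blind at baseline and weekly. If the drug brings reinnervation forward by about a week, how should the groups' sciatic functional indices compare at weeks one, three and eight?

If this comparison misled despite normal baselines and blind scoring, one unseen cause could be the operation, since wound pain and muscle injury also alter footprints. Both randomised groups undergo the same surgery, however, and its effects largely fade within one or two weeks, while paralysis still dominates the score. To mimic earlier reinnervation, wound effects would have to differ between groups by tens of index points at week three, which is unlikely. A sham group would measure the surgical contribution but is not needed for this comparison.

Only treated rats receive injections, so handling or abdominal discomfort could also affect gait. Saline injections would match this, but dosing ends a fortnight before the informative measurement, and a lasting effect on toe spread should be small.

The groups should therefore start together, separate and converge. At week one, both should score roughly −80 to −100, because even accelerated axons will scarcely have reached the foot muscles. At week three, recovery is steep, and treated rats should resemble untreated rats at week four, roughly −20 to −40 against −45 to −65. By week eight, both should be near baseline, roughly 0 to −15, because crushed nerves regenerate well unaided. That final similarity is fully consistent with faster recovery.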